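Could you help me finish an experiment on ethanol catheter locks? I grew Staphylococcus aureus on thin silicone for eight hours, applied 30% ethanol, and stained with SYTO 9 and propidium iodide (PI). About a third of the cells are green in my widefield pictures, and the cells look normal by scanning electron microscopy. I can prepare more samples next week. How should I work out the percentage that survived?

The usual calculation divides green cells by all cells, but it can count damaged cells as survivors. SYTO 9 also binds at or near the membrane, where PI fails to replace it. Cells that have apparently lost their nucleic acids thus keep a green outline and show no red, and widefield optics make them look solid. Electron microscopy cannot reassure you, since PI-positive cells often look normal too.

For now, report one third as maximum survival among imaged cells and two thirds as minimum damage. Then find out what the green cells are.

1. Prepare treated, untreated and killed samples. Image them finely enough to distinguish edge from centre, ideally by structured illumination.
2. Score the channels separately, as a dominant colour can conceal double staining. Green centres without PI are intact (I). Red centres are damaged (R), whatever their outline. Hollow green outlines without PI are damaged too (H).
3. Calculate I/(I+R+H) for each condition. This is the key correction, because the usual count is too high by a factor of 1+H/I. Were half your green cells hollow, only a sixth of all cells would be intact.
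4. On a fresh sample, image the same cells after DAPI, after PI, and after SYTO 9. Empty cells should emerge only in the last image, as rings. SYTO 9 goes last because 405 nm light excites it too. FM 1-43 can confirm where the outline lies.
5. Count colonies from parallel pieces of silicone, since an intact cell may still be unable to grow.

Look also for green centres inside red shells. These suggest extracellular nucleic acids on intact cells, and if they are frequent, neither limit applies.

The ring evidence is qualitative, mostly from young ethanol-treated biofilms of one S. aureus strain, and other labs' results are mixed. Confirm it with your strain and dye concentrations.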